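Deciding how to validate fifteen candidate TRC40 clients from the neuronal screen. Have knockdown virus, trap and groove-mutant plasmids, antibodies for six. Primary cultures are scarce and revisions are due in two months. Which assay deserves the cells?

Spend the neurons on TRC40 knockdown, read out by targeted mass spectrometry of membrane fractions. That tests endogenous dependence and can cover candidates you have no antibodies for. Book the facility now and check peptide detectability on spare brain tissue.

I'd transduce around DIV 3 to 5 and harvest 7 to 10 days later, using three independent cultures, a non-targeting control and ideally a second hairpin or rescue. Aim for at least 80% protein depletion. Save total lysate and RNA from each sample, because uninserted clients are often degraded and you'll need to exclude lower transcription. Include syntaxin 5 as a positive control and the EMC client squalene synthase as a negative.

Meanwhile, test all fifteen in HEK293T or Neuro-2a cells by co-IP with the trap versus the groove mutant. Tag candidates at the N terminus to leave the anchor free, lyse without detergent, and normalise to recovered bait. This supplies binding evidence without costing neurons, which transfect too poorly for easy plasmid pulldowns. If your groove mutant is L190D/I193D, don't reject candidates just because they still bind it. It can retain anchors with a central histidine, as in golgin-84, possibly through charge attraction. Retest those with L190K/I193K in the same trap background, where loss supports groove binding.

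If mass spectrometry can't deliver within a month, blot the neuronal fractions for your six and image tagged versions of the best two or three others. Call candidates that pass both assays validated clients. Those that only bind remain candidates, since backup insertion pathways can mask dependence.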